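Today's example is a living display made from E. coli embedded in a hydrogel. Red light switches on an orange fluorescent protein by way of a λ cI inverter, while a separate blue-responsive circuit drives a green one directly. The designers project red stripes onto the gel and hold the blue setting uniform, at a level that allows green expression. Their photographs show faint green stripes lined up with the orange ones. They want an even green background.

Your first move would probably be to correct for orange bleeding into the green channel. Do check that with single-color cells. If the stripes survive, burden will not explain them, because cells busy making orange should be less green.

So sketch a map of the repressor. Between the stripes, orange is off precisely because cI is abundant. High cI can reduce expression from another circuit even when nobody designed a target there. Those gaps may be suppressed, with red light relieving the suppression.

Measure background-corrected green per amount of cells, and divide the value inside the stripes by the value between them. Above one points toward the repressor, and below one toward burden. Near one could mean independence or cancellation.

Now cast a gel using the same red sensor without its inverter. If green becomes even, you have implicated the inverter and found a candidate fix. Remember that the orange pattern will reverse and may be much dimmer, so the load differs too. Evidence for this effect is slim, and your gel needs its own test.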